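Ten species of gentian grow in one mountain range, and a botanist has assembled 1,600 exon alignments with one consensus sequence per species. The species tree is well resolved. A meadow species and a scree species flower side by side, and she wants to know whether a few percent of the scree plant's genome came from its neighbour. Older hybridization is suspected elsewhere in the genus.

**1. Why not run bpp on just the pair and one sister species?**

With single sequences, decisive support for weak introgression can appear or vanish as species or other gene-flow events are added. Agreement among triplets and summary tests is no safeguard, and simulating the reduced model cannot reveal what it omits.

**2. What should she run?**

She should start with all ten species on the fixed tree, splitting loci into random halves. Meanwhile, she should identify major gene flow elsewhere, including between ancestors or sisters, and run several triplets plus sets of about five containing the lineages involved. The five-species and full sets need fitting both with and without those events.

**3. When can she claim introgression?**

For each direction, she gives the introgression probability φ a uniform prior and computes B ≈ Prior(φ<0.01)/Posterior(φ<0.01), rechecking at 0.001. B>100 supports the event, and B≤0.01 rejects it. Support must persist across sets, models and halves, including all species. Conflict means unresolved. Evidence for this sensitivity comes from one event of unknown status, so the full run is not automatically right.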